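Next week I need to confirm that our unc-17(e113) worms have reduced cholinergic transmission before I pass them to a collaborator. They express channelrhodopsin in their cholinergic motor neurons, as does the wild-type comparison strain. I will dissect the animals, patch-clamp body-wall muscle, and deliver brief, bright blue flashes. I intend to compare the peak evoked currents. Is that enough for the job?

The allele makes me pause, because I know it can look normal when scored by a peak. That happens in pooled muscle calcium imaging under sustained stimulation. There I would need two minutes of recording and traces scaled to their own peaks to see its earlier decline.

But I am measuring currents in dissected muscle after brief flashes, and in that preparation unc-17 responses nearly vanish. The contrast with imaging might come from the readout, or from differences in preparation and stimulation. I do not need to resolve that, because current amplitude exposes the defect under my conditions whichever explanation is right. Scaling each response to its own peak would only erase the difference I want to document.

So the job needs ordinary care. I will use the same holding potential, solutions and flash settings for both strains, alternate genotypes through the day, and apply my usual recording-quality criteria. I will measure each current from baseline to peak, average within each animal, and compare amplitudes between strains as planned.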